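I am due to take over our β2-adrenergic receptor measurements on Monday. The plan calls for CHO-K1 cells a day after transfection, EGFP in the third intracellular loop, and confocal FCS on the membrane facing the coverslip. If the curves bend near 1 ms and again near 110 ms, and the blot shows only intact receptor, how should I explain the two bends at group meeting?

My photons will come from a focus much taller than the membrane, so I'll be watching some cytoplasm too. Surface receptors make the slow bend, and fluorescent material diffusing above them makes the 1 ms one, clean blot or not. Calling it blinking would mistake motion for photophysics. I suspect receptor-bearing vesicles, but the carrier's identity is unsettled.

I'll add a 2D term, (1 − f)/(1 + τ/τslow), to a 3D term, f/[(1 + τ/τfast)·√(1 + τ/(s²·τfast))], where f is the fast share and s my calibrated focal elongation. I'll multiply by 1 − T + T·exp(−τ/τT) for the roughly 5 µs dark state, divide by apparent particle number, and add an offset. Weighted residuals will be my guide, because adjusted R² flatters the blinking model too.

A few cells will get two extra recordings. Going from a 50 to a 100 µm pinhole at the same power should stretch τfast, and raising the focus into the cell should lift f from about 0.2 toward 0.4. Once I see both, my slide will say "fast intracellular diffusion".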